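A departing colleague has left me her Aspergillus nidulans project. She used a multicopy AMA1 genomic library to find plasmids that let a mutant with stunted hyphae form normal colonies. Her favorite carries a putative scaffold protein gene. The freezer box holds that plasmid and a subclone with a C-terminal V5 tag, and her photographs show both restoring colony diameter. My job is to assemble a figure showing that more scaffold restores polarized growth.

What I can't find in the box is a plasmid known to make the normal protein. Her genomic fragment might break off inside the gene, leaving the backbone to encode the last residues. V5 would then be a second way of changing the same end, and the matching photographs would tell me little about simple abundance. A V5 blot wouldn't settle it either.

So I need reads across both insert boundaries. If the native stop is absent, I'll translate onward until I reach one and write down what was swapped, however little.

Above all, I need the whole wild-type gene without a tag, flanked by its own promoter and 3′ UTR, in the same AMA1 backbone. I'll inoculate those transformants on shared plates with her two strains and a vector control.

If the colonies recover about equally, the figure stands. That could well happen, since a clipped end can be harmless and I have no good estimate of how often it matters. If they stay stunted, I'll remake her exact variant, test a different tail alongside it, and label the figure by allele.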